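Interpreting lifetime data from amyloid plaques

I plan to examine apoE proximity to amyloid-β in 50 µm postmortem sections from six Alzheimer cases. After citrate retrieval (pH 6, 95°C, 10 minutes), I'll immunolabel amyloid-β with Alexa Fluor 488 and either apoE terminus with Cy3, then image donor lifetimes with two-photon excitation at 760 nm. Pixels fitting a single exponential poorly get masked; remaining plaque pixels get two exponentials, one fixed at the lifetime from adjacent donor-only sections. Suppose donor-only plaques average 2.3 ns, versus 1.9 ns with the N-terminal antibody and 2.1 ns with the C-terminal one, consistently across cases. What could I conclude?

Aged brain contains lipofuscin and other short-lived autofluorescence that 760 nm light excites. However, adjacent donor-only sections share that background, and masking removes the worst pixels. To mimic these shifts, it would have to contribute substantially more signal in the Cy3 sections, consistently across six cases and differently for each antibody, which is unlikely. Cy3 leakage would be specific to those sections, but should be negligible with a donor filter ending near 530 nm, as an acceptor-only section can confirm.

A more relevant limit is that mean lifetime depends on both distance and the fraction of donors with a nearby acceptor. Antibody affinity, labelling density or greater retention of N-terminal fragments could readily produce a 0.2 ns difference. The fitted amplitudes and short lifetimes help separate these, although imperfectly.

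The results would support energy transfer, with apparent efficiencies of about 17% for the N-terminal label and 9% for the C-terminal label. Both apoE epitopes therefore lie near amyloid-β in plaques, within roughly a few tens of nanometres once antibody size is included. The N-terminal label gives more transfer, consistent with closer or more abundant N-terminal epitopes, without establishing direct binding or molecular orientation.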